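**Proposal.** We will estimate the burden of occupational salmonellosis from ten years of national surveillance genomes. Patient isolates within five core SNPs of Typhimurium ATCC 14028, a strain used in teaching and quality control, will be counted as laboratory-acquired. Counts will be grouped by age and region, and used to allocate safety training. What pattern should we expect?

**Review.** The design treats a genotype as a record of where someone was exposed. This fails whenever the genotype is also available by other routes. A heavily distributed strain may be, possibly because it keeps getting out and each escaped line disappears before it has diverged much.

Here the other routes include livestock, produce and water, where descendants of 14028 are found. Expect many matching patients to have no known connection with a laboratory. Calling them all occupational would inflate that category, misdirect the training and leave food sources unexamined.

A near-identical core genome does not establish laboratory exposure, and the absence of such exposure does not establish contamination. Please classify each patient on separate evidence. Interviews should cover food and animals, as well as bench work, practical classes, household contacts and biological waste transport. Ask each diagnosing laboratory which controls it used and when. Inspect whole assemblies for engineered markers, which indicate laboratory origin, and newly gained natural plasmids or prophages, which favour time outside. Where these inquiries settle nothing, retain symptomatic patients as provisional cases of unresolved source.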